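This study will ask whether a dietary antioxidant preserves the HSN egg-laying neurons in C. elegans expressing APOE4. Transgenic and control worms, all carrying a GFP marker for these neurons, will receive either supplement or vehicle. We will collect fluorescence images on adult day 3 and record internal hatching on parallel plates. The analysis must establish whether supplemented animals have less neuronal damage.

Imaged animals will receive FUdR from mid-to-late L4, since internal larvae may distort neurons. We will compare, by chi-squared test, the fraction of proximal axons with extra right-angle turns, atypical diagonal stretches or anterior hooks. These resemble guidance errors but accumulate during adulthood. Soma size and brightness can change without dysfunction and will not define protection. Blebbing, beading and loss appear inconsistently and will be counted separately, blind, with loss confirmed by differential interference contrast. Neither readout is established for supplements, so each must rank groups as internal hatching does in unsterilized siblings.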